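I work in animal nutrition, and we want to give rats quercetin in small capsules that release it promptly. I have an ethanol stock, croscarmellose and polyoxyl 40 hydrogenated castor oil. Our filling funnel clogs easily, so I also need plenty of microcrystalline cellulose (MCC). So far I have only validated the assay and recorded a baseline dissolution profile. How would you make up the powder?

Begin with a version in which the MCC never touches ethanol. Wetting all the powders at once is convenient, but it can leave release either slower or quicker than dry mixing would.

1. Combine one part quercetin with 0.25–0.75 parts surfactant in as little ethanol as will dissolve them.
2. Work this into 2.5 parts croscarmellose by itself.
3. Give it a day at 40 °C, then sieve to about 0.3–0.85 mm.
4. Fold in dry MCC until the funnel feeds freely, which may take around ten parts.

Before dosing, compare its early dissolution with two controls. One is a dry blend, and the other is the identical formula with MCC included before drying, at the same granule size. This matters because outcomes differ from lab to lab, and the recipe is supported only for ezetimibe. Repeat the comparison if your capsules require finer granules.

Choose both the route and the surfactant level from those profiles, as favorable solubility or crystallinity readings can hide slow release. Expect any gain in the rats' total exposure to be possibly much smaller than the gain in the vessel.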